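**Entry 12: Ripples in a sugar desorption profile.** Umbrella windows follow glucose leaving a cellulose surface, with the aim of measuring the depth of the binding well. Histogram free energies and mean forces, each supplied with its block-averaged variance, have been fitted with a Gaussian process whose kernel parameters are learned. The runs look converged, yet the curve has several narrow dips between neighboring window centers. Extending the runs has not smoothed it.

The customary setup fixes the noise at the sampling variances, which wrongly assumes that sampling explains every residual. Kernel mismatch, numerical error and unmodeled correlations also contribute, and the fit shortens its length scale to follow them. Longer runs lower the variances while leaving the mismatch intact.

**Confirm.** Look for a length scale far below the window spacing, or several competing modes.

**Fix.** Replace the supplied variances with one free variance for histogram values and another for forces. Add these to the diagonal of the joint value and derivative covariance to obtain C. Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns histogram values to windows and has zero rows for forces. Score the data y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Under broad priors on their logarithms, sample both variances jointly with the length scale and amplitude, and average the resulting curves.

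**Verify.** Noise exceeding the block estimates is normal. Evidence for this remedy is narrow, so compare the well depth with weighted histogram analysis if sampling allows.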